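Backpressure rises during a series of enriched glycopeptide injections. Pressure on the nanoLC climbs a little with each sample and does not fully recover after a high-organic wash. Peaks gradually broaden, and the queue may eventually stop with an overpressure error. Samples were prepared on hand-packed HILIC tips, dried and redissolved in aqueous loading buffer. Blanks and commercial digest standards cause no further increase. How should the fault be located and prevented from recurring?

The likeliest cause is HILIC particles or frit fibres escaping from the tips, since solvent cannot dissolve them and clean injections add nothing. Less likely is sample material that stays insoluble after drying.

1. Locate the restriction. At fixed flow and solvent composition, record the pressure as you remove the emitter, column, trap and transfer lines in turn, depressurizing before each disconnection. An abnormally large drop for that part identifies the blockage, usually at the first frit after the injector.

2. Replace that part. Backflush a trap to waste only if its design allows, and confirm pressure and peak widths with a standard digest.

3. Find the source. Take buffer through the whole tip procedure and inject it several times onto an old trap. Rising pressure implicates the tips. Otherwise, suspect precipitate or undigested protein, and improve digestion and clarification before enrichment.

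4. Keep particles out. Use a tighter or double frit, prewash packed tips and spin them gently. Centrifuge redissolved samples at about 16,000 g for 10 minutes, transfer the supernatant while leaving a few microlitres behind, and raise the needle off the vial bottom. Do this for samples already queued too.

If it persists, use low-binding 0.2 µm spin filters after checking recovery, or switch to commercial cartridges. An inline filter before the trap is cheap protection.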